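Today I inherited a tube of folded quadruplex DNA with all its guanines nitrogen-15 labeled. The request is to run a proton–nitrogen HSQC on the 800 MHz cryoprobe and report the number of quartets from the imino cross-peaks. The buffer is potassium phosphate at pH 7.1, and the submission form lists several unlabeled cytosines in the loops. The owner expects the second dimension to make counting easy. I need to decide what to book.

I should book a full pH titration of this tube, reaching well below 6. If the cytosines pair on an end quartet, their protonation exchange could broaden its four iminos beyond detection. An HSQC cannot recover magnetization that decays during transfer, so I could report three quartets where there are four. I can't trust a cold run to immobilize the loops either.

I'll collect an HSQC and a nitrogen-decoupled proton spectrum at 25 °C near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. I won't reanneal, since I need the same conformer mixture throughout. If the aromatic fingerprint or population ratios change substantially, I can't apply an acidic count to pH 7.1.

Cross-peak volumes depend on relaxation, so I'll integrate the fullest one-dimensional spectrum. My quartet count will be one conformer's entire Hoogsteen imino area over four times its average isolated one-proton area. I'll also need NOESY time to close each H1–H8 cycle.

Support for this mechanism is thin. Cross-peaks emerging in acid while the others persist would suggest that it applies here.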